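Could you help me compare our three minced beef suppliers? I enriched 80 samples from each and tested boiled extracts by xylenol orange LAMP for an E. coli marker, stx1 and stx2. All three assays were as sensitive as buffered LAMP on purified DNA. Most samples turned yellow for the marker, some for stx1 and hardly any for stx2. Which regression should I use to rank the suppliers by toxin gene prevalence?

Check the negatives before modelling prevalence. One primer set can amplify in beef extract without making enough acid to change the dye, despite performing well on purified DNA, so stx2 may be undercounted.

For each target, spike target-free mince in replicate with tenfold steps from 1 to 10,000 CFU per portion, then enrich and extract normally. Compare colour, a gel of those reactions, and qPCR. A ladder without yellow reveals missed amplification. Wherever colour is less sensitive or still unvalidated, retest marker-positive, colour-negative extracts by qPCR. Then fit a logistic regression to the corrected calls.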